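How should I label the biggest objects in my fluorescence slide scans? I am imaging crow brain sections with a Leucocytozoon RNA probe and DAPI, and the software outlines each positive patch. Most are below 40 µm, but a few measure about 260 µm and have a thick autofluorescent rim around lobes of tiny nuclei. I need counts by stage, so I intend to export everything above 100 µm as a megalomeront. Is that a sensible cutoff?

That cutoff would score a blood vessel stuffed with ordinary meronts as one megalomeront, because your probe labels both stages. Review each large object on adjacent sections stained with H&E and for alpha-smooth muscle actin. Call it an intravascular meront cluster when an actin-positive rim agrees with vascular anatomy, such as lining cells, erythrocytes within an intact wall and branches. Actin alone is insufficient, since capsules can express it. Reserve "megalomeront" for one enlarged host cell with a giant nucleus, and leave the rest unstaged. These criteria are little tested, so confirm them at several levels.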